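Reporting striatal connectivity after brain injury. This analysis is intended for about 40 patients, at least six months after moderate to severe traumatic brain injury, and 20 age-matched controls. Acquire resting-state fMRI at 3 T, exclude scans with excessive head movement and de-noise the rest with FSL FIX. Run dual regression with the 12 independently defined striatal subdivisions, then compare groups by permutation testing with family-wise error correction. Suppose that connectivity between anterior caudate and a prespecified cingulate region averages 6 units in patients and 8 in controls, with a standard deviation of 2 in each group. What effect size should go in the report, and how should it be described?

The difference is −2 units and the pooled standard deviation is 2, giving Cohen's d of −1.0, with a standard error of about 0.29. Because the regions were defined independently, this is not inflated by selecting peak voxels.

Connectivity analysis assumes that movement artefact is comparable between groups, and patients may move more. After exclusions and FIX, however, the remainder would have to shift connectivity by a whole standard deviation to explain the result. A modest contribution is more plausible, and can be checked by adjusting for mean framewise displacement.

Standard masks also assume reasonably normal anatomy, whereas chronic injury can shrink the caudate and enlarge the adjacent ventricle. Substantial misregistration would mix cerebrospinal fluid into the seed. Good nonlinear registration should limit this, so it calls for inspecting the masks and checking sensitivity to caudate volume, without presuming that the difference is artefactual.

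The report should give d = −1.0 (approximate 95% confidence interval −1.6 to −0.4; Hedges' g = −0.99), alongside the means and corrected permutation p value. It can be described as a large average reduction in anterior caudate–cingulate functional connectivity in patients relative to controls, with considerable overlap between individuals. It does not by itself demonstrate loss of anatomical connections.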